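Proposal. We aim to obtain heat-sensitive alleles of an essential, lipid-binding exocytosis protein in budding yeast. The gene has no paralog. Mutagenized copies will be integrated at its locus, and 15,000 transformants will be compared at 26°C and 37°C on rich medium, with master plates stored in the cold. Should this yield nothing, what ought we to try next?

Review. A redundant gene can leave a screen empty, but you have no paralog to blame.

The untested premise is that the hottest condition reveals the most defects. Heat also changes a cell's physiology, sometimes in ways that make up for a weak protein. Yours depends on membranes, whose composition shifts with temperature, so mutants could be passing at 37°C, and a hotter repeat might miss them again.

The precedent is a single gene, so treat this as inexpensive insurance. Several full-length boi1 mutants fail at 35°C while growing at 37°C, perhaps because rising PI(4,5)P2 compensates for an impaired PH domain.

Go cooler first. Replicate the stored masters at 26°C, 33°C, 35°C and 37°C, verify the shelves, and score at two days. Keep colonies that fail at any warm setting, even if they recover above it. If that also disappoints, shuffle the library in on a centromeric plasmid and use the same temperatures. Integration works for some genes, but the boi1 alleles have come only from plasmids.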